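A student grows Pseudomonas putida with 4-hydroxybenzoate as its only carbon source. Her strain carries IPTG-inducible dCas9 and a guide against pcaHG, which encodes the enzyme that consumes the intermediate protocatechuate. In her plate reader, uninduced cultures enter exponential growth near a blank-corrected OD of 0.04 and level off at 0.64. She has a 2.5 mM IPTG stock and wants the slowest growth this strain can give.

**When should she add IPTG, and why?**

She should wait until ln(OD) begins rising linearly, near OD 0.04, then add 20 µL of stock to each 180 µL culture. Dosing at inoculation seems stronger, but it may allow cells with weak knockdown to dominate as growth begins. Waiting can give a minimum growth rate almost twofold lower. The mechanism is unproven and the benefit may differ between targets, so she should also dose some wells at inoculation.

**Could she wait until OD 0.16?**

That would probably be too late. Repression leaves existing enzyme in place, and diluting it takes about three doublings, or more for very stable proteins. The doublings remaining equal log2(plateau OD / induction OD). She has four at 0.04, but only two at 0.16.

**How should she measure the effect?**

She should record for at least 24 hours and fit ln(blank-corrected OD) against time in short sliding windows. She then compares the lowest post-induction slope with the pre-induction slope and an induced non-targeting control at similar density. Final OD or a single fit can hide the slowdown.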